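Can a safety margin reduce a yield? When transfer RNA is caught on beads and digested there in a small volume, spare beads seem harmless. Yet they can sharply cut the signal, possibly by hindering digestion or retaining the product. Once an ingredient has done its job, further additions may obstruct the next stage.

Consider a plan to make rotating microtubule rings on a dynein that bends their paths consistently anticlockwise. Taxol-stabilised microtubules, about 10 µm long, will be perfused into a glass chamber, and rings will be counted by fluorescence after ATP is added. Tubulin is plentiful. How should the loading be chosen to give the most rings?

This process also has two stages, and what helps the first may impede the second. Microtubules must meet, as beads must capture, but must then turn out of any streams aligned by perfusion, as product must be released. A surplus could leave only streams.

Actin on a fast plant myosin behaves this way. Rings mature in ten minutes at about 15 filaments/µm², near the onset of collective motion. Further actin delays and suppresses them well before saturation, apparently by stabilising streams.

For microtubules this is only a suspicion, and the numbers need recalibrating. Find the density at which they begin moving together, then test half, once and three times that value. Bind without ATP, wash, add ATP, and follow each chamber for 90 minutes. Keep the loading that gives the most lasting rings.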